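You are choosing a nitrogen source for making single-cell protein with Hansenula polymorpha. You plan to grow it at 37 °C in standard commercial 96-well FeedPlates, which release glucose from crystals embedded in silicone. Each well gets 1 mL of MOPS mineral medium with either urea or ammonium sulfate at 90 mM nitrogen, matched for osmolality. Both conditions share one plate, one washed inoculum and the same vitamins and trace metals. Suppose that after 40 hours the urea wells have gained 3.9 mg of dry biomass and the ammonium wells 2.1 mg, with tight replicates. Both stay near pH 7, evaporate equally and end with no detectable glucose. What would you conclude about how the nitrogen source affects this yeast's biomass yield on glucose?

What you weighed is biomass gained, which is the yield multiplied by the glucose consumed. Finding no glucose at the end suggests that the cells ate whatever arrived, but it does not tell you how much arrived. In a glucose-limited well, biomass largely tracks the plate's delivery.

Several explanations look too small. Each well holds about 1.26 mg of nitrogen, far more than either crop needs. Urea brings only about 0.5 mg of carbon, which is released as carbon dioxide. Acidification by ammonium would be the usual suspect, but your pH held, and evaporation and inoculum are matched. Retained salts are unlikely to add 1.8 mg to a washed pellet.

The size of the gap is also awkward for a metabolic explanation. At a typical respiratory yield near 0.5 g per gram, the urea wells needed about 8 mg of glucose. Equal delivery would put the ammonium yield near 0.27, which is very poor for a strongly respiratory yeast on a readily used nitrogen source. Ammonium stress could cost something, but urea is assimilated through ammonia too, and I would not expect it to nearly double the yield.

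That leaves the assumption of equal delivery. Release depends on water entering the silicone, dissolving the crystals and opening paths out, so it can vary with the medium. Matching osmolality equalises the initial osmotic driving force, but not the chemistry acting on the matrix. Ammonium at pH 7 supplies a little free ammonia, which can enter silicone and might alter release. That is only a possibility, but a shared plate and tight replicates would not expose such an effect.

I would conclude that urea gave more biomass in this plate, and make no yield claim yet. Incubate both media in cell-free wells of the same plate lot under identical conditions, measure the glucose accumulated over 40 hours, and divide each biomass gain by its own medium's release. I am sure the present data cannot establish a yield difference, and I think it more likely than not that unequal feeding explains much of the gap.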